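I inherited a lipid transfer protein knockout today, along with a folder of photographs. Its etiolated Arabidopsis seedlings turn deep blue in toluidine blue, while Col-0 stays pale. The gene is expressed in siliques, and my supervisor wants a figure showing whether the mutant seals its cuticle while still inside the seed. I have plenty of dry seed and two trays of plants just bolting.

Repeating those photographs would be quick, but what would it date? These seedlings have already elongated enormously. Their barrier could have worked in the seed and failed afterwards. I need to stain the embryos themselves, so the trays are my material.

Which age? Heart stage is tempting because the cuticle already looks continuous, but even Col-0 only starts excluding dye around mid torpedo. I want fully expanded embryos that haven't begun drying. I'll tag flowers at opening, locate that window with a Col-0 staining series, and check that the knockout keeps pace. Otherwise I could mistake slowness for leakiness.

I'll dissect both genotypes together, reject nicked embryos, and dip the rest in baskets for one minute in 0.05% (w/v) toluidine blue plus 0.4% (v/v) Tween 20. After five tap-water rinses, I'll photograph them beside undyed controls and count generously, since a true defect might show in only about half.

If Col-0 stays pale and the knockout stains, the embryonic claim has support. If both stay pale, my figure should point to failure after germination.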